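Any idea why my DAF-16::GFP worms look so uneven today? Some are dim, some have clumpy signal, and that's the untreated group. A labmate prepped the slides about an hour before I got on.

My best bet is the hour on the slide. DAF-16::GFP moves into nuclei with starvation, low oxygen and other stresses, so mounted controls can respond within tens of minutes. That makes the signal look clumpy and the cytoplasm dim.

- Mounting stress gives round or oval spots, clearest in the large intestinal nuclei. Image within about five minutes of mounting, using levamisole rather than azide.
- A drying pad gives shrunken or flattened worms, often worst near the edges. Use fresh 2 to 3% agarose pads with enough M9.
- Stressed cultures show nuclear signal from the start. Use uncrowded, fed, uncontaminated plates at 20°C.
- Mixed ages or transgene silencing can make whole animals dim. Match stages and thaw fresh stock if it persists.

The quickest test is to mount a few worms from the same plate yourself and image immediately, then again at 15 and 30 minutes. If they start diffuse and turn clumpy, it's the slide. Small specks that also show in the DAPI channel are probably gut granules.

I wouldn't score today's slides. Next time, prepare one at a time, alternate treated and untreated groups, and include a positive control of about 30 minutes at 35°C.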